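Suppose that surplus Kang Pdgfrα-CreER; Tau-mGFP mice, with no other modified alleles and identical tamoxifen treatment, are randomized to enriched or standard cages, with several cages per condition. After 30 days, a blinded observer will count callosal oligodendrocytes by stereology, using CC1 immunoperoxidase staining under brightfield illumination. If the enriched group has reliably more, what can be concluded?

The genotype should catch the eye, because a driver that is selective with one reporter need not be so with the next. Kang is specific for oligodendrocyte progenitors with Rosa26-YFP, whereas with Tau-mGFP even one dose can produce fluorescence across the CNS. Tracing with this reporter calls for Rivers Pdgfrα-CreERT2, backed by EdU counts in Kang mice.

Widespread GFP may well be present in these animals. To mislead, however, it must enter the measurement. Here an antibody identifies the cells, and GFP is invisible in brightfield. Nor is there a floxed target gene to be lost from unintended cells, and both groups share the same genotype and induction.

The ordinary conclusion stands: enrichment leaves these mice with more CC1-positive callosal oligodendrocytes than standard housing does. The counts can be reported as planned, with no change of driver.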